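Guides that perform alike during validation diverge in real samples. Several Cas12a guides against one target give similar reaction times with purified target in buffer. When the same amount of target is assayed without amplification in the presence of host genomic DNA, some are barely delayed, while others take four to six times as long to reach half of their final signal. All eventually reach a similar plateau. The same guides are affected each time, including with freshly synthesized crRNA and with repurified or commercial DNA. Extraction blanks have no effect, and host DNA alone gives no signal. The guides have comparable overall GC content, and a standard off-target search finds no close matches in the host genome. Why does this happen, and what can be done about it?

The likeliest cause is that the host DNA acts as a decoy, and some seeds are more easily delayed than others. Cas12a finds its target by binding a PAM and testing the first few bases beside it. A PAM followed by a partial seed match can hold the complex briefly without activating it. A large genome contains thousands of these sites, which standard off-target searches miss because they look for nearly full-length matches. Guides can differ severalfold even with equally many decoys, probably in part because some seeds linger longer at each. Purine-rich, low-GC seeds tend to be slowed least and uracil-rich ones most, a difference that overall GC content hides. Because the binding is reversible, the target is eventually found and the plateau is unchanged.

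To check, titrate host DNA against a fixed amount of target with one affected and one unaffected guide. Then compare two orders of addition: let the complex bind target for 15 to 30 minutes before adding host DNA and reporter, or add both DNAs together. If prebinding removes the delay, the search is the problem. If the delay persists, host DNA is probably competing with the reporter for cleavage, although that should affect guides more evenly. In that case, raise the reporter concentration and avoid heat-denaturing the sample.

The best fix is to select guides in host DNA at the highest load you expect, ranking them by time to half signal. When designing more, read the first eight spacer bases of the crRNA. Favour roughly five or more purines (A or G), then low GC, coming from A rather than U. Also count genomic matches to the PAM plus the first 6 to 10 spacer bases, on both strands, mainly to avoid abundant repeats. Choosing by rarity alone favours GC-rich seeds in an AT-rich genome, and these can be slowed more. The composition rule is a rough one for AsCas12a and may not hold for other orthologs, so let the experiment decide. Moving to a neighbouring PAM gives an entirely different seed.

If you must keep an affected guide, try two to four times more complex, load less DNA where sensitivity allows, or read for longer. Further purification or shearing will not remove the decoy sites. Preamplification or target capture is the fallback. For quantification, prepare standards in a matching amount of host DNA, since buffer standards will make samples read low.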